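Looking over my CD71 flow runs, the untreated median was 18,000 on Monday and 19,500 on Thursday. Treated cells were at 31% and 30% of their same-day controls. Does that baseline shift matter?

No, that shift doesn't matter. An 8% difference between days is ordinary for flow, and your treated cells came out at 31% and 30% of their own controls, so both runs show about a 70% reduction in CD71 signal. Small differences in staining or cytometer performance can move the baseline that much, and CD71 itself varies with cell density, growth rate and iron availability.

Keep normalising to the same-day control. For the next run, I would do the following:

1. Match the seeding density and time since feeding, since these affect real CD71 expression.
2. Keep the antibody lot, concentration, cell number, staining time and detector settings the same, and gate on live singlets.
3. Subtract the median of an unstained or fluorescence-minus-one sample for each condition before calculating percentages, since background contributes proportionally more to the dimmer treated cells.

Once you have at least three independent experiments, plot the individual percentages and run a paired test on the log-transformed medians. That preserves the pairing by day and avoids treating controls fixed at 100% as though they had no variance.

I would only investigate if the baseline drifted steadily or jumped well outside its usual range. Running fluorescent reference beads at the same settings would then tell you whether the instrument was responsible.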